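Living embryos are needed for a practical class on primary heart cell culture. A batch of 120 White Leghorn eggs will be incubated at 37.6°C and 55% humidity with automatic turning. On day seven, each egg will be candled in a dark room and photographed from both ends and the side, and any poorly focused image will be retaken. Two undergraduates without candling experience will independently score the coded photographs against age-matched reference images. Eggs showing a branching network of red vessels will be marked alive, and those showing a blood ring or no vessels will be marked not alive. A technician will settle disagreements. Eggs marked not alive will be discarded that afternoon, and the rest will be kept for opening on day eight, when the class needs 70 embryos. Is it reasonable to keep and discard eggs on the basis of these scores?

By day seven, a living chick embryo has a conspicuous network of blood vessels, and White Leghorn shells transmit light well. Distinguishing that pattern from a clear egg or a blood ring is a simple visual task. The scorers' inexperience is therefore a small concern, particularly with age-matched references, independent scoring and a technician to settle disagreements. Three views and the retaking of blurred images make it unlikely that a healthy network will be missed through position or poor photography.

The eggs must also survive the examination. Photography takes longer than ordinary candling, and they will cool somewhat while out of the incubator. Embryos of this age tolerate brief cooling and gentle turning, as they do when a hen leaves the nest, so normal handling should cost few if any. Scoring and disposal happen on the same day, and an embryo that was truly dead when photographed cannot recover in the interval.

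Some errors will remain. A recently dead embryo may still show red vessels, and an occasional live one will die overnight. Either will be recognised on opening by the absence of a heartbeat, so it costs one egg and need never enter a culture. Discarding a live embryo is irreversible, but it requires both students, or one student and the technician, to misread a well-developed network. That should be rare.

The numbers leave room for these losses. The class needs 70 embryos from 120 eggs, or about 58%. If a reasonable 80% to 90% are alive at candling, there will be 96 to 108, and even losing a tenth of those would leave at least 86. A batch with very poor fertility could still fall short, but more elaborate scoring would not create additional embryos, and this procedure would reveal the shortage a day ahead.

It is reasonable to keep and discard the eggs on these scores. The risk of misclassification depriving the class of its embryos is low, and the plan should go ahead unchanged.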